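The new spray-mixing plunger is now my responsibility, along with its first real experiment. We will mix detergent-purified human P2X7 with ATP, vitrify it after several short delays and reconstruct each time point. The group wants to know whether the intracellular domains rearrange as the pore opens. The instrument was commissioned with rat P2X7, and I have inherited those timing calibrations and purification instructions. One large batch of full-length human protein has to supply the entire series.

Every time point will inherit whatever I do at extraction, so that decision comes first. The rat instructions use 8 mM cholesteryl hemisuccinate (CHS), but human P2X7 needs more. Otherwise I risk a mixture of particles with similar extracellular and transmembrane domains, some showing cytoplasmic density and some lacking it. In a time course, I could easily mistake the second group for a gating intermediate.

I'll solubilize in 40 mM dodecyl maltoside (DDM) plus 17 mM CHS. For 200 mL, that means 4.08 g DDM and 2.07 g CHS Tris salt, fully dissolved by sonication beforehand. The affinity buffer gets just 1 mM DDM and 0.2 mM CHS, and the sizing buffer gets 0.5 mM DDM.

Before spraying anything, I'll freeze an ATP-free sample and run 3D classification, because 17 mM is only known to be workable and may not be ideal. The proportion of complete receptors will be my baseline. If it is poor and the gel shows intact chains, I'll revisit the CHS before starting the series.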